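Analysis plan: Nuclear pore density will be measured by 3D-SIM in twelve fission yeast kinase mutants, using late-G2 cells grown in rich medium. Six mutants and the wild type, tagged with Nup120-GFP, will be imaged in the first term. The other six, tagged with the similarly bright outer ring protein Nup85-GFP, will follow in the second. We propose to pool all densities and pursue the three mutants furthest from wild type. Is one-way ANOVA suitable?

Reviewer's comment: The choice of test can wait until the values are on a common footing. This dataset merges counts of one complex made through two of its proteins. Where the protein chosen influences the count, pooling sorts the samples partly by how they were labelled. Here the entire second set could be shifted up or down against a wild type that doesn't share its tag. Unremarkable kinases might then fill your shortlist and displace real regulators, and ANOVA couldn't separate tag from genotype.

Reproducible differences between nucleoporin markers do occur in fission yeast 3D-SIM. They remain unexplained, and can't be excluded by choosing two outer ring proteins of similar brightness. Counts also vary between replicates of a single marker, so even the first set needs concurrent controls.

Preferably, use Nup120-GFP throughout. Otherwise, build a Nup85-GFP wild type and determine its baseline in independent replicates beside the original strain. In either case, put a stage-matched wild type with the same tag into every experiment, and divide each density by that control's mean. Analyse those ratios with the experiment as the replicate, and retest the leading candidates with a single marker before choosing the final three.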